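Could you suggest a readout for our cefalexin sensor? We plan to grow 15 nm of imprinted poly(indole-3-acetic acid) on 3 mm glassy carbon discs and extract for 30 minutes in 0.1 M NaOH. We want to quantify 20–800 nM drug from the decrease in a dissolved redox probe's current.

Your measurement depends on a partial obstacle lowering an output. Wherever conditions are generous, that output can hit its limit regardless. A poorly colonising Borrelia strain can equal its parent in immunodeficient mice, probably because bacterial numbers level off.

Extraction creates your permissive host, leaving the film more porous and perhaps half as thick. An easily reacting probe would make real binding look absent.

Use ferricyanide, even though this anionic film suppresses its signal, because you need that hindrance. Ferrocenedimethanol and hexaammineruthenium are blocked before extraction but largely escape afterwards. Read 10 mM ferricyanide in pH 7.4 phosphate, confirming that the extracted current stays clearly below bare. Rinse, incubate for 30 minutes in stirred, probe-free sample, rinse identically and reread. Compare the fractional decrease with that of non-imprinted films.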